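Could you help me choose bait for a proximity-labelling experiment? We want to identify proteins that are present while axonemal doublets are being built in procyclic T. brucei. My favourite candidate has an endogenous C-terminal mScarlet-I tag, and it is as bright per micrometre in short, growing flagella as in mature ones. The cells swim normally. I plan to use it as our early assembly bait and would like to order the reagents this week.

Images like yours come from an edited gene in which a standard cassette both extends the protein and replaces the 3′ untranslated region (UTR), a major site of expression control in trypanosomes. Either change might let a normally late protein enter growing flagella, with its location and the cells' swimming unaffected. Your supposed early bait could therefore belong to a maturation complex, and you would misinterpret its neighbours. The evidence for this artefact is limited to one complex, so test your candidate before ordering.

Tag its N terminus with mScarlet-I, leaving the native 3′ UTR intact. In dividing cells of both lines, measure background-subtracted fluorescence per micrometre and divide the posterior, new flagellum's value by the old one's. Plot the ratios against new flagellum length for each line.

If both stay near one, your choice of bait is supported. If only the N-terminal fusion favours the old flagellum, suspect late addition. Because that tag can also perturb the protein, settle the disagreement by antibody staining of untagged cells before committing to the screen.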